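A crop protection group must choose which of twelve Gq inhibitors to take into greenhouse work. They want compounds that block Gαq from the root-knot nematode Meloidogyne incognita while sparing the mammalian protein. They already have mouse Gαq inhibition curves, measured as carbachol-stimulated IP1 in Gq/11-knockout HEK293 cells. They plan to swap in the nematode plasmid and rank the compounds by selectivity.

Selectivity requires a nematode IC50, which requires a response to inhibit. That response needs Gαq both to fold and to couple to the M3 receptor. As a plausible but unproven model, write:

signal ∝ folded Gαq × receptor drive.

If both factors are small, raising either can leave the product undetectable. Thus the mouse protocol can yield nothing, and the chaperone RIC-8A and extra M3 can each look useless while being jointly necessary.

It follows that you should supply both immediately. Transfect 2.8 million cells with 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg empty vector, using 24 µg polyethylenimine. After 48 hours, titrate carbachol up to 100 µM and calculate:

response = stimulated IP1 − unstimulated IP1.

Laboratories report mixed results, so check Gαq alone, with each addition and with both, against matched controls lacking Gαq. Require a dose-dependent response above control in three independent transfections. Only then choose an agonist dose from that curve, measure IC50 values and rank the compounds. Confirm by calcium mobilization, reporting those potencies separately.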